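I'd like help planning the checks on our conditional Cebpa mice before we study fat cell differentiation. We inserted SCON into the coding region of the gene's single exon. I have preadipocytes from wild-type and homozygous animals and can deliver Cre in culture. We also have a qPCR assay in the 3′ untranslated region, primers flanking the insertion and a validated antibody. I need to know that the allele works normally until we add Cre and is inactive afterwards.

You can validate this allele in the ordinary way with the reagents you have. An artificial intron in an internal exon can splice from its own donor to the following native exon, deleting the remainder of the host exon while distant qPCR looks normal. Cebpa has a single exon, so it lacks the downstream acceptor for that event. You need no extra junction assay, and the length of exon beyond the cassette need not be chosen to shift the frame.

1. Prepare wild-type and homozygous cultures, each with and without Cre, from several animals. Induce differentiation in parallel and harvest at the same time, because Cebpa expression rises during the process.
2. Confirm recombination by genomic PCR across the insertion. The cassette should shrink from 189 bases to 55.
3. Treat the RNA with DNase and include controls without reverse transcriptase. Contaminating genomic DNA would give the same product as a transcript that retained the cassette.
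4. Run RT-PCR with your flanking primers and sequence the products. Expect the wild-type length before Cre and a product 55 bases longer afterwards. A band 189 bases longer before Cre indicates unspliced cassette.
5. Run your existing qPCR, normalize to stable reference genes, and report 100 × 2^(−ΔΔCt) percent of wild type. RNA may persist after Cre, because a premature stop with no downstream splice junction often escapes decay.
6. Blot for C/EBPα, examining both its long and short forms, which start at different codons. This is the deciding test of inactivation.

Labs have had mixed results on whether artificial introns leave baseline expression intact, so compare untreated homozygous cells with wild type for both protein and lipid accumulation. If they match, and Cre removes both protein forms, go ahead with the differentiation study.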